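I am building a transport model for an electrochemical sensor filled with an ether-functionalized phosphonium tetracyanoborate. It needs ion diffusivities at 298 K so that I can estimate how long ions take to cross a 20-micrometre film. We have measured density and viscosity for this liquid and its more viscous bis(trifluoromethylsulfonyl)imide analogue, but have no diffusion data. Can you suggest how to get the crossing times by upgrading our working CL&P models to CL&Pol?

The usual route is to keep CHELPG charges and add Drude particles, but with tetracyanoborate this can create artificial anion clusters. Your crossing times could come out some four to seven times too long, however sound the CL&P model seems.

Instead, load the optimized anion's wavefunction into Multiwfn and request atomic dipole moment corrected Hirshfeld (ADCH) charges. Symmetrize them, hold the net charge at −1, and install them before generating Drudes. Reduce only the cation–anion Lennard-Jones well depths, checking the output coefficients yourself. Reducing like-ion wells too gives an underdense liquid and times roughly ten to twenty times too short. Leave the analogue's charges alone.

The evidence behind this choice is narrow, so test both liquids. Their densities should match yours, and the less viscous tetracyanoborate should diffuse faster. Its anion–anion radial distribution function should also show no extra close contacts after polarization.

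Once those checks pass, take D as one sixth of the long-time mean squared displacement slope. Estimate each crossing time as t ≈ L²/(2D), with L = 20 micrometres.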